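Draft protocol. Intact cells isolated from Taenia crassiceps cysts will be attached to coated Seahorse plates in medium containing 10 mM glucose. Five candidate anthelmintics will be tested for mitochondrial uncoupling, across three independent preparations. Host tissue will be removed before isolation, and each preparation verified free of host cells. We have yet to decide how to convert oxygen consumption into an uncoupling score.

Comments. Host respiration would be the usual concern, but your purity check disposes of it.

What remains untested is whether the reagents that normally define background work in this material. An ineffective blocker makes genuine activity look like background, so subtraction removes it. Should rotenone plus antimycin A fail here, you would underestimate mitochondrial respiration and obtain erratic scores from dividing by it.

There is a reason to check. Intact germinal layer cells of another tapeworm, Echinococcus multilocularis, can show no response to that pair while responding to uncouplers, so their residual consumption cannot be assumed non-mitochondrial. With one laboratory's evidence and no known cause, this is only a suspicion for Taenia. Let a pilot choose the score.

1. Compare rotenone plus antimycin A with vehicle, and test the same stocks on mammalian cells. Titrate FCCP in separate wells.
2. If the parasite rate falls to a clear plateau, use the normal correction.
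3. If it stays flat despite active stocks and a response to FCCP, leave out the inhibitors and subtraction.
4. In that case, inject candidate, FCCP or matched DMSO after oligomycin. Score the rise as a fraction of each well's pre-injection rate, which must be well above cell-free background.
5. Confirm hits with the membrane potential dye TMRE. An uncoupler should lower fluorescence per area relative to DMSO.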